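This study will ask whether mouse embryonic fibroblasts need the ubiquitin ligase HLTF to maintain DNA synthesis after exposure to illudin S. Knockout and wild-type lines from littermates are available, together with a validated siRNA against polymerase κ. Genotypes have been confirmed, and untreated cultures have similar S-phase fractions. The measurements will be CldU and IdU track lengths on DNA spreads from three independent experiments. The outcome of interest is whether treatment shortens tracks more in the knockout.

The conventional analysis takes per-fiber ratios from joined tracks, with IdU added as soon as treatment ends. Here that would sample replication too early and could score a deficient line as normal. The effect of illudin S builds for hours after washout, most likely because adduct formation requires prior reduction of the drug. We will give this delay priority over track continuity.

**Labeling.** Cultures will receive 25 µM CldU for 30 minutes to record undamaged synthesis. After washing, they will receive 50 ng/ml illudin S for one hour. They will be washed again, held for three hours without drug or analog, labeled with 250 µM IdU for 30 minutes, washed with cold PBS and harvested.

**Confirming the interval.** Three hours is a working value with narrow support, and mouse cells may activate the drug at a different rate. We will first pilot waits of zero, one and three hours, then adopt the shortest that clearly separates polymerase κ-depleted cells from wild type. We will avoid extending the wait toward six hours, when fork collapse may complicate the measurement of slowing.

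**Scoring.** Each color will be measured independently on coded slides. A three-hour wait leaves four unlabeled hours, during which forks can move far, terminate or start. Tracks will therefore qualify whether or not they touch, and neighbors will not be paired. For each condition and experiment, we will plot both distributions and calculate R = median IdU length / median CldU length.

**Controls.** Every genotype will have a vehicle sample with the same wait, which should give R near one. Because treated wild type may also remain near one, shortening in the depleted cells will be required as evidence of drug activity.

**Interpretation.** A reproducibly greater fall in R from vehicle in the knockout than in wild type will support a role for HLTF.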